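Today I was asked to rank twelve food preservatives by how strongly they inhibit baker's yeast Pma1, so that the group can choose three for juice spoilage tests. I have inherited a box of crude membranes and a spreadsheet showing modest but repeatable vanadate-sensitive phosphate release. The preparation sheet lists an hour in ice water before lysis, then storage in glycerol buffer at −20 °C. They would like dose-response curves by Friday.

Before ranking anything, I need to know whose activity this is. Glucose starvation in water removes roughly four fifths of Pma1 activity, and frozen storage takes about half, glycerol notwithstanding. The spreadsheet could show nothing but oligomycin-sensitive ATPases that vanadate also blocks. I could get tidy curves and choose three inhibitors of the wrong enzyme.

I'll pilot the box beside unstarved membranes made that morning, using 10 µg for 60 minutes at 30 °C. Each gets replicate wells with no inhibitor, 400 µM vanadate or 40 µM oligomycin. Pma1 is (total − vanadate rate) − (total − oligomycin rate), provided our strain has no oligomycin-resistant transporter.

Those loss estimates have a narrow basis, so the pilot decides. If the corrected rate sits within replicate scatter, I'll record it as undetectable and retire the box.

Meanwhile, I'll book time for a fresh, unstarved preparation on each screening day. Every preservative concentration gets the same correction before I fit curves. The cultures need starting tonight.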